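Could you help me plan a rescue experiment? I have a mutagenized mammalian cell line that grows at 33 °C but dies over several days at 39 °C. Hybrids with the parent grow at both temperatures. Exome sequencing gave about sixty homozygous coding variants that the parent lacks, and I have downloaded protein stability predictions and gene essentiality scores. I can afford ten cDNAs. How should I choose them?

Look at the cells before using those scores. They favor fragile essential proteins, but your line may entirely lack a protein needed only in the heat. Such a gene can appear dispensable in screens run at 37 °C.

Stain DNA, tubulin and actin after a day at each temperature to see which stage fails. Keep all mutant-specific homozygous or hemizygous missense changes, in-frame indels, stops, frameshifts and canonical splice variants. Rank their genes by involvement in that stage or neighboring processes, trusting annotation less if the arrest is nondescript.

Give the first places to good functional matches of either kind. Split the remainder between conserved missense changes in essential genes and truncating or damaging changes regardless of essentiality. How often nulls are responsible is unknown, so both groups deserve room.

Wild-type cDNA should restore growth and morphology, while mutant cDNA should fail. Then blot for the protein at 33 °C, knock the gene out in the parent at 33 °C, and compare clones at 33, 37 and 39 °C. A heat-sensitive knockout rescued by re-expression shows that warming creates the need.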